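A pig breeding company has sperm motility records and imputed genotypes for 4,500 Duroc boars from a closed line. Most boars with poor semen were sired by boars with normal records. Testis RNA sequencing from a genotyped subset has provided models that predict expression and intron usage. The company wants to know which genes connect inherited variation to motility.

Each chromosome makes its own transcripts, so splicing usually follows allele dosage G. If one good copy suffices, however, motility follows R, an indicator of carrying two bad copies.

At allele frequency q under Hardy-Weinberg proportions, Var(G) = 2q(1−q), Var(R) = q²(1−q²) and Cov(G,R) = 2q²(1−q). Their squared correlation is therefore 2q/(1+q). At q = 0.2, additive testing retains about one third of the chi-square signal.

Yet G and R mark the same haplotype, so recessive statistics can be paired with dosage weights.

Fit mixed models with genomic relationships, coding genotypes 0/1/2, 1/0/0 and 0/0/1. Keep each variant's more significant recessive result, reversing the sign for 1/0/0. Where recessive peaks are stronger, supply these statistics, unthresholded, to both coloc.abf and S-PrediXcan. The latter computes Z = Σ w·z·σ(variant)/σ(prediction), with dosage weights w, recessive scores z and standard deviations σ. Keep Bonferroni-significant genes or intron clusters with PP.H4 above 0.8.

Selecting between codings inflates significance, and dosage correlations only approximate recessive ones. Calibration is unestablished, so check for inflation away from peaks.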